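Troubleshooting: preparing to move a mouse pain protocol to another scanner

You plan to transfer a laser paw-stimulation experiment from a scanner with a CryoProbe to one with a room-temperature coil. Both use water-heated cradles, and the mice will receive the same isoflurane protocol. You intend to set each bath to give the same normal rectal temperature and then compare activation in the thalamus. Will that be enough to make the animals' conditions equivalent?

Problem: Matching rectal temperatures does not match belly temperatures. A conventional cradle can reach 45 °C or more at the contact over its pipes, with the back near 35 °C. A CryoProbe cradle with a heated coil shield is milder, at about 40 °C, but still above normal.

Check: Test each cradle whose water exceeds about 38 °C. Calibrate thin fiber-optic probes in that scanner's magnet, where readings can be several degrees low. After rectal temperature stabilizes, sample several belly–floor sites right over the pipes in a few mice. This reveals hot contact, but cannot tell you that it explains any difference in activation.

Action: Retain a cradle if all sites lie within 2 °C of rectal. If they are higher but under about 40 °C, warm the surroundings, turn down the bath and retest. If any reaches about 40 °C, remove the hot spot by suspending the mouse on a grid in a chamber with separately heated floor and shell. Set the air to 36.0 °C and scan with rectum, back and belly at 36.3 ± 0.5 °C.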